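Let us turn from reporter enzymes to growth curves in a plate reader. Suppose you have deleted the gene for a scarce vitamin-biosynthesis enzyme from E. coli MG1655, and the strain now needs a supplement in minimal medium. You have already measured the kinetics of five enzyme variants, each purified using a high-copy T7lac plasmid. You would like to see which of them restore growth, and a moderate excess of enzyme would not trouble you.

Most people would reclone, because MG1655 lacks T7 polymerase. But those plasmids can deliver modest, IPTG-tunable expression anyway, possibly above native levels, so trying them first may save a week. Transform the mutant, test 0, 3, 5, 10, 15, 100 and 1000 µM IPTG in supplemented medium, and immunoblot at equal density and loading. Record unsupplemented growth at doses that equalize the variants, each with an empty-vector well, since uninduced plasmid might already rescue. Precedent is slim, so trust your blot, and reclone if enzyme is undetectable or unresponsive.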